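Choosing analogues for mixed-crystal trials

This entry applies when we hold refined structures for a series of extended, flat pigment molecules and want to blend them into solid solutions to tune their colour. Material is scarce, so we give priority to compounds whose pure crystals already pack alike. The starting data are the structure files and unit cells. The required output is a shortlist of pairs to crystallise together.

Each structure file comes from diffraction by a periodic crystal, and symmetry and translation generate the full packing from its coordinates. Flat molecules often assemble into double layers, and related compounds can keep a layer while changing its stacking. They can also keep just some of their molecules in equivalent positions. Either resemblance could put the wrong pair at the top of our list.

1. Compare each pair in XPac, using corresponding core atoms and default tolerances. This finds shared periodic arrangements, called constructs.

2. Examine every 3-D construct for missing molecules. This is essential, because alternate molecules can form one while half the crystal differs. Neither a low dissimilarity index nor a lack of solvent rules that out.

3. Run Mercury's Crystal Packing Similarity with molecular differences allowed and tolerances of 20% and 20°. Use at least 20 molecules, and 30 for the flattest pigments if computing time permits. The default 15 may never leave one double layer.

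4. Rotate the overlay to verify that it goes beyond that layer, and add molecules until it does. The suggested sizes are only a practical guide. Look at near misses to judge whether the tolerances are suitable.

5. Log the number matched beside the root-mean-square deviation, which ignores unmatched molecules. Note the atoms and tolerances too.

6. Bring the cells into a common setting and investigate any doubled axis, since it may signal alternation.

7. Shortlist a pair as isostructural only if the construct covers all molecules and the enlarged cluster matches in full. For other pairs, record the common portion and the differences. How often partial matches occur is not established, so many candidates may pass.

8. Assess each proposed pair directly. A and B may share one layer while B and C share another, and similar substituents guarantee nothing. The crystallisation trials must still show whether the shortlisted compounds actually mix.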